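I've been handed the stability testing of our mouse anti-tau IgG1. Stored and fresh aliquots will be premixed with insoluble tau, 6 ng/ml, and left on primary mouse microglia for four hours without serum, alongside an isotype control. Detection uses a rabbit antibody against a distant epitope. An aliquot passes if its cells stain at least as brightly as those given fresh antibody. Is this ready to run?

Competition between the two antibodies is the obvious concern, but their epitopes are far apart.

What bothers me is that one endpoint stands in for hours of delivery. Wherever a compartment also disposes of what it receives, efficient delivery can leave little to see. A tagged protein can carry plenty of RNA into plant peroxisomes and yet barely show up there itself, possibly because it is destroyed or exported after entry.

My compartment is the microglial cell, and its lysosomes will be working throughout. Functional IgG1 can bring staining down to about 0.3–0.7 of isotype, whereas antibody unable to bind Fcγ receptors roughly doubles it, probably because its complexes enter and linger. An aliquot with a damaged Fc could pass handsomely.

So the criterion must change to tau lowering. I'll titrate both aliquots over 0.01–10 µg/ml, measure tau spot area per viable cell, and divide by isotype within each of three preparations. Stored material should lower that ratio as fresh material does. I'll also include the effectorless D265A version, which should rebound and show me what lost Fc function looks like. Any aliquot resembling it fails.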